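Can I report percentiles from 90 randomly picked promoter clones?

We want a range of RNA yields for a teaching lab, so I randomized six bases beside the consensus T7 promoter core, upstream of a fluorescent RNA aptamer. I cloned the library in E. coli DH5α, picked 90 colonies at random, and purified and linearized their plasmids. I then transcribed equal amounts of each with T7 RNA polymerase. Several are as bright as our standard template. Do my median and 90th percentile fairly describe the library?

Yes, they do. Picked colonies can mislead when promoters are so active in the cloning host that the strongest variants never form colonies, leaving an artificially low ceiling. However, DH5α has no T7 RNA polymerase, and its own polymerase does not recognize T7 promoters. Your variants were first switched on in the tube, so their strength had no bearing on which cells grew.

Report the sample median and 90th percentile, and get confidence intervals by bootstrapping over clones. As with any random sample, a few unpicked variants may exceed your best one.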